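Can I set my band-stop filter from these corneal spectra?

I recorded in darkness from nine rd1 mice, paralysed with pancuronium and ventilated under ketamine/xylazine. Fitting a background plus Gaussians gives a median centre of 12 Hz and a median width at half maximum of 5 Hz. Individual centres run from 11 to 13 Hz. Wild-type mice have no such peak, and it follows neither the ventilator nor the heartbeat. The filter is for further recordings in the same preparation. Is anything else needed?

Spectra like these arise when coupled bipolar and AII amacrine cells oscillate after the photoreceptors are lost. They mislead when the anaesthetic alters that circuit, as urethane does by slowing the rhythm to about 7-8 Hz and sharpening its peak. You used ketamine/xylazine, which gives frequencies consistent with isolated retina, and paralysis and ventilation do not cause that shift. Go ahead with your fit. Centre the filter at 12 Hz and widen the 5 Hz median to cover your range of centres, which gives a stop band of about 8.5-15.5 Hz.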